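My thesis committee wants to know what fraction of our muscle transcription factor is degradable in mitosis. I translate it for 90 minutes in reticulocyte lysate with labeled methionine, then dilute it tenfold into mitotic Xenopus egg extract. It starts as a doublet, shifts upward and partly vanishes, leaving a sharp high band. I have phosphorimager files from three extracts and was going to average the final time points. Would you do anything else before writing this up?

I would run one more comparison, because averaging cannot remove a bias shared by every run. Your doublet suggests the lysate has already phosphorylated the factor, which may hurry it into a hyperphosphorylated form that is spared. Split a fresh translation and expose half to bead-coupled alkaline phosphatase at 37°C for 30 minutes, checking that the doublet collapses. Put each half over a desalting spin column to clear any beads, then test them together, totaling every band against time zero. If the treated half reaches the high band later and leaves less behind, your original figure was an underestimate. Precedent is limited to one factor, so let this comparison decide.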